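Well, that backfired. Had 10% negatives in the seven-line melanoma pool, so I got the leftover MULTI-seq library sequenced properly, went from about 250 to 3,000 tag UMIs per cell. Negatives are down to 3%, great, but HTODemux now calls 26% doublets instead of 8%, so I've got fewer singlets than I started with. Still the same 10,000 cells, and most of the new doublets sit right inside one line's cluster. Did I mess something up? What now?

You almost certainly broke nothing. HTODemux can overcall doublets as tag depth rises, possibly because background starts passing as a second tag. Real doublets between lines should show mixed expression, and you'd expect about 7% for 10,000 cells on Next GEM.

Keep the deep data and rerun with deMULTIplex2 or CellBouncer's demux_tags, which tolerate depth better, then check for too few doublets or excess negatives. Avoid GMM-Demux, which shares the problem. To keep HTODemux, downsample to several depths, watching for doublets to return to about 7%, or try positive.quantile at 0.999 while watching the negatives.

Plot top against second tag counts too. False doublets will have one dominant tag matching their cluster and ordinary RNA totals. If one second tag keeps recurring, check its cutoff.

If calls remain messy, run souporcell or Vireo on the expression reads. Provided the lines come from different patients, genotype will settle both identity and cross-line doublets without more bench work.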